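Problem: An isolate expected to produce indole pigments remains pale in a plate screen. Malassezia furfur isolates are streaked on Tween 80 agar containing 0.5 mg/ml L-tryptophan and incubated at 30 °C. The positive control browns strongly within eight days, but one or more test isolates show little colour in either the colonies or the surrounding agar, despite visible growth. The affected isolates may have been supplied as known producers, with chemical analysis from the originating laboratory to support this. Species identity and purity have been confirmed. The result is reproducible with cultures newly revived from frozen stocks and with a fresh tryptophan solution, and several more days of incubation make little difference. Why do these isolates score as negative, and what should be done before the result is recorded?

The likeliest explanation is the medium. At 0.5 mg/ml tryptophan, Tween 80 agar can leave capable producers pale while another strain browns. Pigmentation also depends on carbon and inorganic sulfur supply, so the lack of added sulfate may be responsible, though that is unproven. Browning is also only a proxy, since indoles such as malassezin can be present without visible colour.

1. Repeat at 0 and 0.5 mg/ml tryptophan on peptone-free modified Dixon agar or a glucose, salts and lipid medium containing sulfate, without ammonium. Retest pale isolates on the other base. Alongside, run Tween 80 agar at 0.5 and the usual 3 mg/ml. Use equally heavy inocula, the positive control and uninoculated plates, for 14 days.
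2. Examine at 365 nm, then extract cells and agar with ethyl acetate for TLC or, preferably, LC-MS against standards.
3. Ask the originating laboratory which compounds it detected, and reproduce its conditions.

Tryptophan-dependent browning on another base indicates a medium effect. Browning only at 3 mg/ml indicates insufficient substrate, while indoles in pale plates indicate an inadequate readout. Until then, record "no visible pigment under these conditions" rather than "non-producer".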